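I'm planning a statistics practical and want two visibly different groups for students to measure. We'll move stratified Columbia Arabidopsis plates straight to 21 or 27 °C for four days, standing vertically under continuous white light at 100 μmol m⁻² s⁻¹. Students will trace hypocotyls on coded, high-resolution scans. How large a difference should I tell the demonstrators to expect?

Students' expectations shouldn't bias the tracing, since the scans are coded. What catches my eye is that your readout answers to a second stimulus besides the one you vary. A background condition that holds a trait down can hide even a dependable treatment effect, however evenly it is applied.

Here that condition is bright light on very young seedlings, where the photoreceptor CRY1 masks the response to warmth. Expect only about a fifth more length on already short hypocotyls. Your class could easily decide that temperature hardly matters.

Brightness, timing and day length have to be picked as a set. To keep your four-day timetable and continuous light, dim to about 10, where warm hypocotyls should be more than twice as long as cool ones. If the lamps are fixed, grow every plate at 21 °C for four days, then move half to 27 °C for another four, which should at least triple the length. Why that schedule works so differently is unresolved. A week of 8-hour days can also work in bright light. Lamps vary, so rehearse your choice in the teaching cabinets, with at least 30 seedlings per group in three sowings, and give the demonstrators that figure.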